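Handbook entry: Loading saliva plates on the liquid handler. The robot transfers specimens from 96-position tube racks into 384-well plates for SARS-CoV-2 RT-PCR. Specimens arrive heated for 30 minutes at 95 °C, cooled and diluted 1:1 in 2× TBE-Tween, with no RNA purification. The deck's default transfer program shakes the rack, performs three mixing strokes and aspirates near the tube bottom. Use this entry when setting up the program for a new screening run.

1. Complete any mixing when buffer is added, then disable the shaker and mixing strokes. Resuspended particles probably inhibit the reaction, and can delay Ct enough to hide a positive.
2. Program a pause of at least five minutes at room temperature after the rack reaches the deck. Carrying it may have stirred the sediment.
3. Aspirate 5 µL from just below the surface into 15 µL of master mix, with no remixing between replicates. A deep tip collects the material you just let sink.
4. Verify the program before use, because settling has not helped in every laboratory. Spike a few dozen individual negative salivas before heating with inactivated virus, at about a million copies per mL. Compare detection and Ct in replicate under both programs.
5. Check doubtful negatives with a separately spiked aliquot. Some settled specimens still lose viral signal while RNase P amplifies normally.
6. Send failed spikes and suspected infections for RNA extraction or a swab, since diluting or reheating is unreliable.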